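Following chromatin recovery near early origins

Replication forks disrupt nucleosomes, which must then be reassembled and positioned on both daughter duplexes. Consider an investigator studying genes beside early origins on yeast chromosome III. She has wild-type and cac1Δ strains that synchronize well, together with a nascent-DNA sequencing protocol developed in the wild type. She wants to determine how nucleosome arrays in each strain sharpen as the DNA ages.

Identical treatment is a fair control only when both strains tolerate it. Release into 50 μM EdU suits wild type but can cause checkpoint signalling and severe replication delay in cac1Δ, which otherwise replicates nearly on schedule. Waiting longer does not undo the stress. This observation is qualitative, and can be checked by monitoring DNA content and checkpoint activation in labelled and unlabelled cultures.

The remedy is density transfer in both strains. Cells are grown on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until uniformly heavy. They are held in alpha factor for 90 minutes in heavy medium and 60 in light, then released at 23°C without EdU. Samples fixed across S phase are digested with MNase, and the purified DNA is banded in CsCl. Replicated heavy-light and unreplicated heavy-heavy fragments are dialysed, sequenced and compared at promoters.

DNA age is approximately d/v, where d is the one-sided distance from isolated origins enclosing half the nascent reads and v is about 1.6 kb/min. Ages below roughly five minutes are inaccessible, so EdU remains preferable for the earliest events in tolerant strains.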